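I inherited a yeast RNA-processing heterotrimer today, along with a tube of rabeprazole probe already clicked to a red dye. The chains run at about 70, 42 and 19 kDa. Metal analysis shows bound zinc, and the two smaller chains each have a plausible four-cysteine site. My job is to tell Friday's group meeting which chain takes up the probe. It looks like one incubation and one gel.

A band will glow wherever the dye ends up, which need not be where it first attached. The linkage is a disulfide, so any exposed cysteine on my 70 kDa chain could steal it. If I label and then quench, I may just preserve that mistake.

I therefore need N-ethylmaleimide (NEM) in the tube first. It will cap exposed thiols while mostly sparing the zinc ligands, which remain able to react with the probe.

I'll dilute the trimer to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, making sure no DTT or EDTA carries over. Ten microlitres gets an equal volume of fresh 40 mM NEM for 10 minutes on the bench, and no longer, since zinc protects imperfectly. Leaving the NEM in, I'll add 10 µL of 3 µM probe, then non-reducing loading buffer 2.5 minutes later.

I don't know how much this trimer will benefit, so I'll try 0, 1, 10 and 50 mM NEM and keep the lowest that labels cleanly. A duplicate reduced after labelling should go dark.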